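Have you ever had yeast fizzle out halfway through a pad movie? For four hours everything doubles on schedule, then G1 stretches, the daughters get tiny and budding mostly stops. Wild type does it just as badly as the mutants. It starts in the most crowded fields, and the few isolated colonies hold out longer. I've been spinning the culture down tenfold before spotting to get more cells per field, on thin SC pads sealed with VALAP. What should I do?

Your cells are most likely exhausting the pad. Long G1, tiny daughters and crowded fields failing first all fit nutrient depletion, so start by dropping the tenfold spin.

1. Spot 1 to 2 µl of log phase culture at OD600 0.1 to 0.2, aiming for one to five cells per field. Recover your numbers by imaging more positions. Keep the whole pad sparse, because cells outside the field feed on it too.
2. Make a bigger reservoir, using pads 2 to 3 mm thick with 1.5 to 2% agarose in full strength SC and 2% glucose.
3. If they still stall, leave an air space around the pad or use a humidified glass bottom dish, since a tight seal restricts gas exchange.

To check in one night, run your usual density beside a sparse spot on separate, identical pads. If the sparse one lasts hours longer, you have your answer. Look at some unimaged fields at the end too. They should match imaged fields of similar density, but reduce the illumination if they look healthier.

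For movies much beyond eight to ten hours, use a flow chamber, as colonies pile up even on good pads. The early parts of your existing movies may be usable if you cut them well before cycle times start to lengthen.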